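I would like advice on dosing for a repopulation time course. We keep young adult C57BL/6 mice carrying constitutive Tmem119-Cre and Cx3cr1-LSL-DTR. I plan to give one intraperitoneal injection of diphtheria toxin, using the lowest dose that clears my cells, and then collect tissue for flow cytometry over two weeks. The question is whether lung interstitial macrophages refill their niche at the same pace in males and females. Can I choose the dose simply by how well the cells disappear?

Yes, and 50 ng is enough. Choosing a dose by target loss causes trouble in this cross when the target is microglia. The 500 ng injection that reduces them also depletes lung interstitial macrophages and some lung monocytes, so a phenotype can be wrongly assigned to the brain. Your target is the lung population itself, which is depleted within a day at a dose that spares microglia. You can run an ordinary depletion and recovery experiment.

1. Allocate receptor-bearing mice and receptor-negative littermates of each sex to every collection day. Include uninjected animals to establish starting numbers.
2. Give both genotypes a single 50 ng intraperitoneal dose. The littermates account for effects of the injection and toxin that do not depend on the receptor.
3. Collect the first lungs at 24 hours. Count interstitial macrophages as CD11b-positive, CD64-positive cells, keeping them apart from CD64-negative monocytes and CD11c-high alveolar macrophages. Alveolar macrophages are spared at this dose and time, so pooling them with your cells would obscure the depletion.
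4. Confirm the depth of loss in each sex. Both sexes respond, but each recovery curve needs its own measured starting point.
5. Put most of the remaining collections in the first week, for example on days 3, 5 and 7, with a last one on day 14. Numbers recover by day 7, so weekly sampling would miss the rise you want to compare.
6. Keep digestion and gating consistent, and use counting beads to obtain cells per lung. Percentages can shift when other populations change.
7. Divide each count by the mean for receptor-negative littermates of the same sex and day, and compare how quickly the two curves approach one.

You have no reason to raise the dose until microglia respond, or to add a second dose group to separate brain effects from lung effects. Go ahead with 50 ng and sample closely during the first week.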